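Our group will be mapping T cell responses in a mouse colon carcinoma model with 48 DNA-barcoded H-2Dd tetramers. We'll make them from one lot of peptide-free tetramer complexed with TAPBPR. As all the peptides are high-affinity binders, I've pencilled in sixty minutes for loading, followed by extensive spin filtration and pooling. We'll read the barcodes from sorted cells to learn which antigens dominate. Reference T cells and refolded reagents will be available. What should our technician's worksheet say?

The most important line on the worksheet is the incubation time, and it should read "overnight". Sixty minutes leaves TAPBPR on H-2Dd tetramers even with a high-affinity peptide, and extensive filtration doesn't make up for it. The reagent is weaker too, needing some 2.5-fold more for half-maximal staining. The evidence covers a single peptide, so don't presume that all 48 will finish together.

On the first day, attach the barcodes and add each peptide in tenfold molar excess. Include one tube without peptide, and leave everything at 4 °C overnight.

On the second day, add biotin in tenfold molar excess and allow one hour at room temperature to block unoccupied streptavidin. Give every specificity its own 100 kDa filter, and pass 1,000 volumes of PBS through it.

Next, analyse the retentates by SDS-PAGE with the peptide-free tube for comparison. Record whether each has lost its TAPBPR band, remembering that this reports bulk removal and only implies loading. Set aside any that haven't, and investigate the wash and whether the peptide really binds.

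Then titrate on cognate T cells, including refolded and irrelevant-peptide controls. Properly prepared H-2Dd tetramers still take almost threefold more than refolded ones to reach half-maximal staining, though the two pick out the same population at 1 µg/mL.

Finally, challenge a washed sample with a different high-affinity peptide and verify that T cells specific for the challenger stay unstained. Removing TAPBPR halts detectable exchange on human HLA-A*02:01 tetramers, but a clean lane can't promise that for H-2Dd, as the chaperone acts catalytically and binds it even when loaded. Should exchange continue, you could try H-2Dd M228T, which binds TAPBPR only when empty. Whether it helps in tetramers isn't established, so it would need the same tests.

Have the technician pool only when no TAPBPR and no exchange can be detected.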